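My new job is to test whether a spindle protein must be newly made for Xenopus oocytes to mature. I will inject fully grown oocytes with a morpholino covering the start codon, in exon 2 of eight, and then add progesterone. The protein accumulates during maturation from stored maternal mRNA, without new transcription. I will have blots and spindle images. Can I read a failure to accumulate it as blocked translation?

I would worry about that target if the message were being freshly transcribed. Morpholinos inside internal exons can cause skipping, even at a start codon in zebrafish, and I would then check by RT-PCR. Here, though, the protein comes from stored maternal message. Its introns are already gone, so my oligo cannot mis-splice it.

I still need control-injected oocytes, a loading control and a non-overlapping morpholino for specificity. I will run the blots and imaging as planned and, if those controls hold, attribute the missing protein to blocked translation.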